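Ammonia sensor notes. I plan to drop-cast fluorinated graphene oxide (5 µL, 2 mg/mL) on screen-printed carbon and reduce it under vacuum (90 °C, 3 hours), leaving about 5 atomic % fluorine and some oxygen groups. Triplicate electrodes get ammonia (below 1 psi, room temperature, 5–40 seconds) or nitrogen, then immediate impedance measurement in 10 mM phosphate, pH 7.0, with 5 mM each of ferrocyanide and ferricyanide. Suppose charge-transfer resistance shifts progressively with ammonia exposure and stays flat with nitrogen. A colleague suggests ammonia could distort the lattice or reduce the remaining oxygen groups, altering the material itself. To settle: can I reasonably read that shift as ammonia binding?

Let's start with what the probe sees. Ferricyanide and ferrocyanide are anions, so their charge-transfer resistance responds to the film's surface charge and electronic state. Ammonia can alter both by hydrogen bonding near fluorine and oxygen, donating electrons and forming ammonium at acidic sites. The flat nitrogen series tells us that gas flow and handling aren't responsible.

Could we be changing the material instead? To explain the shift, reduction or lattice damage would have to develop appreciably within 5 to 40 seconds at room temperature. Substantial deoxygenation or nitrogen incorporation by ammonia generally takes heat or prolonged treatment, and our film has already spent three hours at 90 °C losing its most labile groups. A few remaining epoxides or reactive C–F sites could form amines, but that is probably a minor contribution and is itself ammonia attaching to the surface. Local puckering around an adsorbed molecule is likewise part of binding.

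We might also wonder whether ammonia carried into the electrolyte changes its pH. We have 10 µg of film, so a generous uptake of roughly 1 mmol/g gives 10 nmol. Even a 100 µL drop holds 1,000 nmol of phosphate, so the pH would barely move.

So yes, we can reasonably read the shift as ammonia binding, with wholesale reduction or lattice damage unlikely under such mild exposure. We are measuring the uptake that survives immersion, probably partly as ammonium, so we should keep the transfer time fixed. Claiming reversible binding, or binding specifically at fluorine, would need separate evidence.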